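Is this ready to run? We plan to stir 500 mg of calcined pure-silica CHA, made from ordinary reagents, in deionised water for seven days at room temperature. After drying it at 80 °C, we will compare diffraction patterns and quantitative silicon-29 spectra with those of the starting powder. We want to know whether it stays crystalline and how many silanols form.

You are judging a soaked solid by its structure, which can conceal a turnover of atoms as bonds break and mend. Despite their hydrophobicity, pure-silica zeolites swap roughly 10–50% of their oxygen in such a week, so a labelled one can look intact and be badly depleted.

That misleads only someone who cares which oxygen atoms are present. Your solid and water are both at natural abundance, and your question concerns damage, which these methods do report. Go ahead as written. Read crystallinity from the diffraction patterns, and take the silanol-bearing fraction of silicon from the integrated spectra before and after stirring.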